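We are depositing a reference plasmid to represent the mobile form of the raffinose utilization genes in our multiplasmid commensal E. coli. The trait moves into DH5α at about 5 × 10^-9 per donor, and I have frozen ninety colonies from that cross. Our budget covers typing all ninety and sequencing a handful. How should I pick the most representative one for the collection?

Spend those ninety tests on three counterselectable recipients: DH5α, HB101 and a non-K-12 strain, each mated with the same four donor cultures. When transfer is rare, even recA⁻ strains can recover different rearrangements, so DH5α's commonest product may be unrepresentative. Reports conflict, so check by comparing marker and replicon profiles for thirty colonies apiece.

Sequence each distinct product, transform it into one plasmid-free host, and re-mate into a common recipient and its original one. Sharply increased transfer suggests a rare rearrangement followed by efficient conjugation. Deposit each form, naming its recipient.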